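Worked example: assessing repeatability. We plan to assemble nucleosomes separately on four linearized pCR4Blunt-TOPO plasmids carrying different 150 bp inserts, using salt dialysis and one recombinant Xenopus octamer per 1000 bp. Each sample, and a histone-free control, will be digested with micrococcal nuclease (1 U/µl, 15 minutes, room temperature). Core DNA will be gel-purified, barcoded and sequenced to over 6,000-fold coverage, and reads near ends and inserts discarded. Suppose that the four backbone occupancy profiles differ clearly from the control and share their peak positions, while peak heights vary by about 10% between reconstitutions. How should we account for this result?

At one octamer per 1000 bp, nucleosomes cover only about 15% of the DNA, so they can settle on preferred sequences with little crowding. A different 150 bp insert changes only a small share of the competing sites, and you discard the reads around it. The four backbones should therefore behave as repeat reconstitutions of the same sequence.

Micrococcal nuclease prefers AT-rich DNA, which could create shared peaks without any positioning. To explain your result, though, that bias would have to produce much the same pattern in naked DNA, and your control is clearly different. It may shape peak heights, but it is unlikely to be the main source of the profile.

You might also wonder whether this backbone is unusually reproducible. A template with weaker positioning or extreme composition could give a different figure. However, several kilobases of vector offer many varied sites, and all four constructs you want to compare share them, so this does not undermine the estimate for your experiment.

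I would read the shared peaks as reproducible, sequence-directed nucleosome positioning, and the 10% variation as the repeatability of the whole procedure. Counting noise at 6,000-fold coverage is only roughly 1 to 2%, so most of the variation probably comes from small differences in octamer loading, dialysis, digestion, gel excision and library preparation. Report it for these conditions, and treat differences of around 10% between individual profiles as within ordinary experimental scatter.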